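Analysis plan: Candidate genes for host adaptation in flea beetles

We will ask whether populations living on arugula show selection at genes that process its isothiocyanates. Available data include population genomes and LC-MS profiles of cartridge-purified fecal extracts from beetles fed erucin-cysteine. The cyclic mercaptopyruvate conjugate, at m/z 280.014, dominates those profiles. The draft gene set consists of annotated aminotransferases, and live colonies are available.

The gene set will be fixed only after we establish the fate of the cysteine nitrogen. Cartridge cleanup can generate the observed hydroxy compound from a nitrogen-retaining 4-amino analogue, so a scan restricted to aminotransferases could test the wrong family.

1. We will first profile fresh extracts without cleanup, including precursor-free diet controls, and seek an earlier reversed-phase peak at 279.030. Conversion is documented only for sulforaphane in one beetle species, so we will compare the same extracts after cleanup.

2. Beetles will receive conjugate containing [¹³C₃,¹⁵N]cysteine. A four-dalton shift in the amino form, against three in the hydroxy form, will show nitrogen retention. Chromatography will distinguish the two at nominal 283.

3. Tissue assays will follow both products with and without oxygen and a keto acid.

4. Nitrogen retention will make enzymes that oxidize amino groups the primary gene set, with aminotransferases secondary. Aminotransferases will stay primary if turnover requires a keto acid and neither fresh samples nor short incubations contain the amino form.

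Existing hydroxy peak areas may include converted precursor and will not serve as a measure of transaminase activity.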